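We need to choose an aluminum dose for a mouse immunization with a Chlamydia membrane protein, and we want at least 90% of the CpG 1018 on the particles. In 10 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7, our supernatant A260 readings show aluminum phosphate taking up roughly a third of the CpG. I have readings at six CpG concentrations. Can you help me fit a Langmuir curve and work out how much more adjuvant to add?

Hold off on the fit, because it would count all missing CpG as bound. Your LDAO concentration can remove free CpG by itself, apparently as a precipitate, even at pH 7 in physiological salt with nothing visible. Since negatively charged aluminum phosphate should adsorb little CpG, that is the first explanation to exclude. It has not held in every lab, so check it as follows.

1. Add up the final LDAO from every stock, including the protein.
2. Make replicate aluminum-free CpG samples with no LDAO, the protein's carryover level and 0.05%, at each intended pH. The detergent-free sample matters most, since controls containing LDAO can suffer the same loss as your formulation.
3. Mix for two hours, refrigerate overnight and centrifuge, or follow your actual process.
4. Read against matched blanks. CpG in mg/mL equals A260/(25.6 × path length in cm), corrected for dilution.
5. Divide each concentration by the detergent-free value. If this recovery is low, leave out components singly to identify the cause.
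6. Add aluminum only under conditions giving full recovery within replicate error. Calculate the bound fraction as 1 − (supernatant concentration/control concentration), and fit only those data.
7. Measure the adjuvant's zeta potential without CpG to judge whether the fitted capacity is plausible.

You may find that no practical dose of aluminum phosphate reaches 90%. In that case, adsorb CpG to positively charged aluminum hydroxide in about 2 mM phosphate before adding protein. Start with 0.3 mg/mL CpG and 0.75 mg/mL adjuvant. Expect nearly complete binding, which appears to protect against precipitation. Avoid high phosphate, since 200 mM turns this adjuvant negative too.

Reduce LDAO as far as protein solubility allows. With antigen present, even a few thousandths of a percent may cause losses, so recheck recovery in the complete formulation and during storage.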